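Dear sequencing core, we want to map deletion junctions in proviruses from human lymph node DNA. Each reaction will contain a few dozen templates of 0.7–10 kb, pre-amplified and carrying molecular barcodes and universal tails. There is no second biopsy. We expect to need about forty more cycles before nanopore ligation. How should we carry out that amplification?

With unequal competitors and so many steps, it is tempting to guess one's advantage and compound it. That treats an uncertain number as fixed, even when the process can be stopped and refreshed. Here it would predict that heavily deleted proviruses swamp the rest, and persuade you to spend your only biopsy on size fractions.

For PCR in short, purified rounds, that prediction is much too pessimistic. Four rounds of ten cycles give enough DNA for ligation, with bands across your whole range. Replenishing reagents and clearing primer artifacts probably explain this.

Put all the tagged product into the first round with LongAmp Taq and universal primers, extending for ten minutes at 65°C. After each round, clean with 1.0× beads and elute in 30 µl, carrying 10 µl into fresh mix until all four are done. Check for a broad band pattern, and submit it unfractionated.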